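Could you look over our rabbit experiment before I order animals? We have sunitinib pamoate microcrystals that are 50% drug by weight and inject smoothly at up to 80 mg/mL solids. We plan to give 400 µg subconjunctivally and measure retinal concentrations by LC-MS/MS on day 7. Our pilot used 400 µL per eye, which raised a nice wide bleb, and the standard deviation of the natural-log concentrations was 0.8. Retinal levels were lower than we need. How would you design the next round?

The usual choice is a generous bleb, on the reasoning that covering more sclera admits more drug. That counts absorption and ignores loss. Spreading the crystals may also expose them to more conjunctival blood vessels and lymphatics, and the same dose in a small volume can put several times more drug in the retina.

1. Shrink the injection first. Minimum volume is dose/(drug fraction × maximum injectable solids concentration), so yours is 400/(0.5 × 80) = 10 µL. Assay several expelled doses, because settling and dead space could erase the gain.

2. Inject posteriorly, since your target is the retina, and note any reflux.

3. Compare 10 µL with your present 400 µL. Give both groups identical masses of drug and excipients, making up the difference with saline.

4. For this 40-fold volume difference, provisionally expect a 3- to 20-fold advantage, and plan for the low end. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals, where s is your log-scale standard deviation and R is the fold difference. With s = 0.8 and R = 3, order ten per group.

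5. Make sure the assay can quantify the 400 µL group, and include the active metabolite, N-desethyl sunitinib. Don't borrow sensitivity requirements from rat work, as larger eyes tend to give lower levels. Sunitinib binds melanin, so use pigmented rabbits and dissect the retina away from the choroid and pigment epithelium, where concentrations can be ten times higher.

6. Add early and late groups, and measure drug left at the injection site. A shortfall from the outset points to reflux or underdosing, whereas a faster fall points to clearance.

The evidence for the volume effect is limited, and the clearance explanation is untested. Your comparison will show whether 10 µL beats 400 µL, though it won't identify an optimum.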